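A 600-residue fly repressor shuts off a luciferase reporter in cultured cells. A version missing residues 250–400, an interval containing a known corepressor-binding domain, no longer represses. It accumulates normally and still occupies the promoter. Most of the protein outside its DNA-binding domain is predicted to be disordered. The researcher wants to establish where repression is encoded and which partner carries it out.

Residue 249 now touches residue 401. The deletion has thus removed sequence, shortened a distance and changed both flanks' surroundings. Any of these could stop repression while sparing promoter binding, so each needs its own test.

If a flank holds the activity, a fragment containing it should repress without 250–400 when brought to the promoter. Contiguous deletions of 10 to 25 residues across the interval and flanks should then locate it. If an essential stretch merely supplies distance, an equally long scrambled replacement should work. Only after these tests can binding sites suggest a partner.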